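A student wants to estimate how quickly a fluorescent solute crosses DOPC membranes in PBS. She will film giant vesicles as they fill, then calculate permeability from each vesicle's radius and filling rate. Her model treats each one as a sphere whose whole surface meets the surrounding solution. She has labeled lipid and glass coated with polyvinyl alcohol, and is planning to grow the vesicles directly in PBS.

1. Tapping is the usual harvest, so why would it undermine her estimate?

In saline, vesicles form crowded, attached hemispheres that tapping releases as clusters. Neighbors shield one another's surfaces, violating her model.

2. What should she do instead?

She should spread only about 1.3 µg of lipid per cm². After swelling, she should gently pipette 200 µl up and down just above the film, without tapping or sonicating.

3. What should she check before calculating permeability?

Yields are unquantified, so she should confirm that transferred vesicles are single and defect-free, lowering the load if clusters persist.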